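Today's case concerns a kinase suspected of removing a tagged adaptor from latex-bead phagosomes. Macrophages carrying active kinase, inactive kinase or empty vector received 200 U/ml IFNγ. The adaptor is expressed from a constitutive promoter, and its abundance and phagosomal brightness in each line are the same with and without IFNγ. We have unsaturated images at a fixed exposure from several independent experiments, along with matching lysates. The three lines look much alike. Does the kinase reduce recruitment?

A cytokine can hide an inhibitor's effect when it drives the supply of the recruited protein or its partners. Strong stimulation may then provide more than the inhibitor can cope with, and you would have to lower the dose towards threshold before believing a negative result.

Now look at our adaptor. Its abundance and its recruitment are the same whether or not we add IFNγ. That second observation matters, because a constitutive promoter alone would leave open the possibility of an induced partner. Here the cytokine does not drive loading, and diluting it would simply give us the same comparison again. We can go ahead with the images we have.

First, use the lysates to confirm that the three lines contain similar amounts of adaptor. Otherwise you could mistake a difference in expression for a difference in recruitment.

Second, find the phagosomes from the beads or an independent marker, with the adaptor channel hidden. Start with 20–40 per condition in each experiment.

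Third, measure the adaptor signal around each bead and subtract local background. Show the distributions. You may give the percentage positive too, but remember that a phagosome can become much dimmer and remain positive.

Fourth, divide the mean intensity with active kinase by the control mean and subtract that ratio from one. Do this separately for each experiment, against each control, and calculate confidence intervals across experiments.

Fifth, check directly whether the adaptor is phosphorylated, using an antibody validated in cells that lack it. If a known partial inhibitor of recruitment is available, use it to show that you could see a modest change.

Then read the result at face value. A drop confined to the active kinase supports inhibition. A narrow interval around zero means that the kinase has no appreciable effect on recruitment in these cells, and you can report that without a cytokine series.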